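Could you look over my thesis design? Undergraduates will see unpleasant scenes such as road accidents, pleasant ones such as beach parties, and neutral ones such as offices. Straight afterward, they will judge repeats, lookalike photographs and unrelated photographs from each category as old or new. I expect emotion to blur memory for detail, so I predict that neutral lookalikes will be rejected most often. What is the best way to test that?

People reject a lookalike for two reasons: they remember the original and see a difference, or they never retrieve it. Your prediction could come true merely because offices are forgettable.

Allow "similar" alongside "old" and "new," telling everyone it means resembling a studied photograph. Within each emotional category, compute each student's P(similar | lookalike) − P(similar | unrelated), and test your hypothesis with a repeated-measures comparison of those scores. Report "new" answers separately, without treating them as successes. They can favor neutral scenes even while "similar" answers from the same people favor emotional ones.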